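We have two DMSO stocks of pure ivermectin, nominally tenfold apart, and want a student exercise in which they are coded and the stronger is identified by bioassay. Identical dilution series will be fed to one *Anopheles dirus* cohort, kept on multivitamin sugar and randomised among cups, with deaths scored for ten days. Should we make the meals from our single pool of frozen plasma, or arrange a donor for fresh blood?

Whenever a convenient medium replaces the natural one, apparent potency can move without the controls showing it. For reasons still unknown, ivermectin is less lethal in plasma than in whole blood to *An. dirus*, and more lethal to *An. minimus*. Sustained vitamins also push up the *An. dirus* LC50, an effect mostly avoided by stopping them at 48 hours.

To mislead your students, though, these shifts would have to differ between the stocks, or the LC50s would have to be used outside the exercise. You are ranking two strengths of one compound in the same meal, species, cohort and diet. Both curves may move, but the stronger stock will still kill at the greater dilution.

Use the pooled plasma and keep your usual diet. Feed both series together, across dilutions spanning the response, and have the students read off the order.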